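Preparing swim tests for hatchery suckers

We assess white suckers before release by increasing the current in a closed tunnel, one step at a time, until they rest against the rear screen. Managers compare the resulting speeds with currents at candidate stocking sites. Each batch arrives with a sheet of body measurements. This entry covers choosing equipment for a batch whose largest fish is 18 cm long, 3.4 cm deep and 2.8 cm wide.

A fatigue speed arises from both the fish and the space around it. Water accelerates unevenly between body and walls, and confined fish depend more on rapid beats and bursts. Together these probably explain why a fish filling just under the accepted 10% of the section can score 20 to 25% low, even with plenty of tail clearance.

1. Calculate the largest fish's cross-section, A = π × depth × width / 4, because it will be the most confined. Here A is 7.5 cm².

2. Set the blocked fraction, b, near 0.02. This is the most important choice, since managers use our absolute speeds. If pumping capacity rules it out, keep below 0.05.

3. Find the square section's internal side from √(A/b), rounding up to stay within the target. This batch needs 20 cm, or 13 cm at the fallback limit.

4. Separate the screens by at least four body lengths, here 72 cm. Shorter sections hinder bursting and recovery and can take off a tenth or more.

5. Do not accept a tighter tunnel on the promise of correcting later. The usual multiplier, 1 + 0.4(L/T)b^1.5, with L the body length and T its maximum thickness, leaves roughly four fifths of the loss in place near 9% blockage.

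6. Validate any compact tunnel against one near 2%. Calibrate each separately, match fish by size, and keep increments and fatigue criteria identical. Two cramped tunnels can agree because both read low.

7. Film from overhead to spot confinement. Watch for tail amplitude reaching a plateau while frequency rises, and for wider scatter among fish. Repeated surging and retreating suggests a narrow section, while unusually fixed station holding suggests a short one.

These limits rest on juvenile grass carp, so recheck them for suckers using steps 6 and 7. The 5% ceiling has not been shown to be safe, and whether going below 2% helps further is unknown.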